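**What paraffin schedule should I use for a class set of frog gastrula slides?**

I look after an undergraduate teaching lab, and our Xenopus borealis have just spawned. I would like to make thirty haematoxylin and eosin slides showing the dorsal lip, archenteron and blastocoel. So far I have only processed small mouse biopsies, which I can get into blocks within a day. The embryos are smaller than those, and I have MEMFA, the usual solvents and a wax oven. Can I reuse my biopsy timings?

**Best answer**

The main thing to change is the clearing: leave them in xylene overnight.

With biopsies you learn to keep xylene brief because it makes tissue brittle, so 30 minutes seems ample for an embryo. However, a gastrula is full of yolk, and yolky early Xenopus embryos are reported to section better after roughly 25–30 times that long. One plausible, untested reason is that packed yolk gives up its alcohol slowly. Leftover alcohol would keep wax out, leaving the middle unsupported when the blade arrives.

Here is the full schedule.

1. Fix the dejellied embryos in MEMFA for at least one hour.
2. Keep them in 70% ethanol for 24 hours.
3. Give them one hour in absolute ethanol.
4. Give them one hour in absolute isopropanol.
5. **Clear in pure xylene for 12–16 hours.** Start in the evening, using a capped glass vial in the fume hood. Room temperature is a sensible default.
6. The next morning, infiltrate with paraffin at 65°C for one hour. Do not stretch this step to match, since the benefit has not been shown with longer times in hot wax.
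7. Embed, cut at 8–10 μm, then dewax and stain as you normally would.

Try a few spares before processing the class set. The vegetal yolk should stay in place and the blastocoel roof should be unbroken. If the middle is soft or drops out, your instinct will be to reduce the xylene. Look for incomplete dehydration, clearing or infiltration first.

The advice comes from one laboratory's qualitative experience, so the size of the gain is unknown and the range is not a proven optimum. To tune it for your species, divide one clutch, change nothing but the clearing time, and score the fraction of intact sections from each embryo. Keep your existing timings for the biopsies.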